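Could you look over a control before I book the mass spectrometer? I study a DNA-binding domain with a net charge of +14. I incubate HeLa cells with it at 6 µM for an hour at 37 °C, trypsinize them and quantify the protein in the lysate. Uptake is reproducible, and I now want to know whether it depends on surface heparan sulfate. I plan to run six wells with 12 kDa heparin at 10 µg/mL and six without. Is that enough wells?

Before choosing replicate numbers, replace the single dose with a series running from protein excess to heparin excess. Your design assumes heparin can only compete. When protein outnumbers the binding sites on long chains, however, heparin can gather it into large aggregates and raise uptake severalfold, probably through endocytosis. Trypsin will not remove that extra signal.

1. Calculate R, the molar ratio of protein to chains. Dividing µg/mL by kDa gives chains in µM, so your dose is 0.83 µM and R is about 7.

2. Find n, the number of proteins bound per chain. Measure it by calorimetry, or estimate it from the charge magnitudes of chain and protein: 55/14 is roughly 4.

3. Try 0, 2, 5, 10, 20, 60 and 150 µg/mL. R equals n near 18 µg/mL. A competition control should start at R of n/3 or lower, meaning about 55 µg/mL or more. The ratio cannot predict direction, since low doses can also inhibit and results differ between labs.

4. Run dynamic light scattering on protein alone and on low-dose and high-dose mixtures. Do not spin or filter the mixtures before dosing unless you are testing what the particles contribute.

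5. Repeat any enhancing dose at 4 °C, where endocytosis stops and you should see inhibition. Compare it with protein alone at 4 °C, because cooling itself lowers uptake.

6. Test a short fragment, around 20 sugar residues. If it does not aggregate the protein, it should give no boost.

Attribute a rise to aggregate endocytosis if it coincides with particles, reverses in the cold and disappears with short chains. That mechanism is inferred from limited evidence, so these checks matter. A rise would not show better cytosolic delivery, because lysates include endosomes. Nor would it refute heparan sulfate dependence, which you can test with heparinases or deficient cells.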